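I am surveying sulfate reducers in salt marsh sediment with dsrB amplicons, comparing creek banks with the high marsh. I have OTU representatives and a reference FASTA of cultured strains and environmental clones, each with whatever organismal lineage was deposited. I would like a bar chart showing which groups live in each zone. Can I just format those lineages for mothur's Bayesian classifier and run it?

Add gene clades to them first. Some dsrB genes have crossed between phyla, so near-identical neighbors in your reference tree may have unrelated hosts. Their bootstrap votes then divide, which can strand OTUs at Bacteria. Determine each reference copy's clade from a protein tree, and put that name before every rank, from `CladeX_Bacteria` down to `CladeX_Genus`, padding the clones' gaps. Support can then gather for a clade without a settled phylum. Chart clades with their deepest supported taxa. The benefit depends on how much the trees disagree, so test assignments on withheld references.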